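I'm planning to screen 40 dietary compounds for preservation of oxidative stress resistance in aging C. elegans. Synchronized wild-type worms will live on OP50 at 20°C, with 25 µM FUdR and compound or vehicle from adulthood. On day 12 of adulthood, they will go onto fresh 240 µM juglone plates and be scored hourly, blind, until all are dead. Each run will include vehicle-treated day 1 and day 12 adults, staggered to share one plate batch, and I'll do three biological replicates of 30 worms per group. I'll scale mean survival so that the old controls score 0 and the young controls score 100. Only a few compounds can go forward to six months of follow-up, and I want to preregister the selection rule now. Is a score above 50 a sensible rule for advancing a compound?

A score of 50 means halfway between your old and young controls, so the rule is only as good as the gap between them. Much of your design protects that comparison. Blind scoring limits bias in calling sluggish worms dead, and sharing a fresh plate batch matters because juglone loses potency quickly. Moving worms off their treatment plates also leaves little compound to neutralize juglone in the agar.

Equal juglone in the plates need not mean equal juglone in the worms, however. It has to enter through the mouth or cuticle, and by day 12, worms pump far more slowly and have thicker cuticles and larger bodies than on day 1. Your old controls could have weaker defenses yet receive a smaller internal dose. They will also have spent twelve days on FUdR, which can itself increase stress resistance, while the young controls have barely met it. Will the young ones actually live much longer? They may, but nothing you've described establishes that.

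Suppose the young average six hours and the old three. A compound then needs to add over ninety minutes, which is a meaningful hurdle. If the old average five and a half hours, it needs only fifteen minutes. With a standard deviation of, say, two hours, the standard error of a difference between groups of 90 is about eighteen minutes, even before variation between runs. About eight of 40 inactive compounds would be expected to pass. And if the old outlast the young, the scale reverses, awarding positive scores to compounds that hasten death. More replicates would not repair that.

I can't tell which case you will get, but a small or reversed gap is plausible enough that I wouldn't stake six months on this threshold. Preregister a ranking by survival relative to same-run day 12 vehicle controls, and advance at most three compounds whose benefit holds across replicates after correction for 40 comparisons. Keep the young worms as a check on whether your assay detects any decline with age before calling a hit preservation.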